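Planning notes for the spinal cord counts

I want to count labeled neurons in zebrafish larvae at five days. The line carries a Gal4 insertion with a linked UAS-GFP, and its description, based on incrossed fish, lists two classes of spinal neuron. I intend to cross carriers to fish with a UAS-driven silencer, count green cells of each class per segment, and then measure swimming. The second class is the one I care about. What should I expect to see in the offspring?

I can't assume that I'll see both classes. An incross can include fish with two copies of the insertion, while my carriers will have one.

The precedent I have in mind is from flies. In third instar Drosophila, one RRa-Gal4, UAS-mCD8-GFP chromosome labels essentially just the motor neuron aCC, and a second copy brings RP2 into view. Even that result varies between labs. For my fish it is a risk to test, and I'll do so before running any behavior.

First, I'll produce one-copy and two-copy larvae and raise them together. I'll establish copy number by pedigree or a quantitative DNA assay, since sorting by brightness would bias the answer.

Second, I'll fix both groups at five days, stain for GFP with a general neuronal counterstain, and image the same segments at the same settings.

Third, I'll count each class separately. If my class turns up mainly with two copies, I'll use homozygotes to label it. If it is there with one, the planned cross is fine for labeling. If it is missing from both while the other class is bright, doubling isn't enough and I need a different marker.

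Fourth, I'll test whether the silencer acts in those cells in the exact genotype that will swim. GFP can't settle this. Dark cells might express some silencer, or might have expressed it when younger. And because a second copy doubles driver and reporter together, brighter cells might only be easier to see.

Fifth, if the silencer isn't acting, my first attempt will be two driver copies with the silencer, followed by the same functional test. Controls will get matching driver and reporter dosage.

I'll set up the copy-number comparison now, and schedule swimming once I have a genotype in which that class is demonstrably silenced.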